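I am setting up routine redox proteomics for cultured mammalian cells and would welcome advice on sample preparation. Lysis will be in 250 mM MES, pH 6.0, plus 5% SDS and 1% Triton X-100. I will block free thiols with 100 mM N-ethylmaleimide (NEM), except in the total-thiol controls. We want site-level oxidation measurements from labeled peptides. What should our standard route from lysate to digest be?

Put the lysates straight onto carboxylate magnetic beads at pH 6.0 and capture the protein with ethanol, a procedure called SP3. Binding is efficient with or without NEM, so the customary move to a higher pH is unnecessary. Switching buffers is no improvement either. About nine-tenths or more of albumin binds from MES with SDS and Triton, whereas a conventional Tris, urea and salt buffer at pH 8.2 loses about a fifth, possibly because of the detergents or urea rather than pH.

First shear the DNA and hold the lysates at 55 °C for 30 minutes. For every 200 µg of protein in 200 µl, add 40 µl of a 50 µg/µl bead suspension and 400 µl of absolute ethanol. Mix, separate magnetically and give the beads two 80% ethanol washes.

Only then move to mildly alkaline conditions. Digest on the beads in 50 mM HEPES, pH 7.7, with trypsin and Lys-C, each at 1:100 enzyme to protein. Pool the digest with a second elution, and plan your labeling around recovering about half the input or more.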